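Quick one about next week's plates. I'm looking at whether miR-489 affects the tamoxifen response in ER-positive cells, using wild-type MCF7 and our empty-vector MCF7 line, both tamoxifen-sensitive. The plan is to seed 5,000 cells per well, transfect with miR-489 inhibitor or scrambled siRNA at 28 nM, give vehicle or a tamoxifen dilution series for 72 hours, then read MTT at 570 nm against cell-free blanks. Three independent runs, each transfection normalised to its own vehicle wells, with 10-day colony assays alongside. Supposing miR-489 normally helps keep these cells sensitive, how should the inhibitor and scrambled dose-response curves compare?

Let's follow the effect from inhibitor to absorbance. Some inhibitor stays in the medium or endosomes, and division dilutes the rest, but modified inhibitors usually last through the two or three doublings we expect. They may fade over ten days, so a weaker colony effect would be unsurprising.

Could the inhibitor bind something else? It could, and scrambled siRNA doesn't match its chemistry exactly. However, normalising each transfection to its own vehicle removes most general toxicity or growth effects. To mislead us, an off-target effect would have to change the tamoxifen response itself by about as much as losing miR-489 does, and at 28 nM we have no particular reason to expect that.

Next, surviving cells turn MTT into formazan, which we dissolve and read. Crowded vehicle wells could compress the signal, but 5,000 cells is a normal 96-well density for this duration, and any formazan lost in handling should affect both arms similarly.

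So we expect the inhibitor curve to sit to the right of scrambled, with higher relative viability at intermediate tamoxifen doses and a higher IC50, in both wild-type and empty-vector MCF7. Both curves start at 100% and may converge at strongly toxic doses.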